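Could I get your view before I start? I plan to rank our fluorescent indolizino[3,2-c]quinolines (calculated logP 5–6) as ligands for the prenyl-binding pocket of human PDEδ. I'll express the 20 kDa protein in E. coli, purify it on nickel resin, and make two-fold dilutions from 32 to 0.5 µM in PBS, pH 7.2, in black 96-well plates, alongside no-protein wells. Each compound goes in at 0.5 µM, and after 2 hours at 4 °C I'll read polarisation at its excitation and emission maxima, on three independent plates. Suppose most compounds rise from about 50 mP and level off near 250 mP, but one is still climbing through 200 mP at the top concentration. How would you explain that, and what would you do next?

Polarisation rises as a compound takes on the protein's slower tumbling, and a plateau near 250 mP is reasonable for a 20 kDa complex. If your outlier shares that plateau, 200 mP represents about 75% binding at 32 µM, giving a rough Kd of 10 µM.

With logP values of 5–6, I would consider whether the compounds simply stick to the protein's surface. To explain the saturating curves, though, that sticking would need low-micromolar affinity or better. PDEδ's deep hydrophobic pocket is a much likelier source of such binding. Surface contacts could contribute to the outlier at the top concentration, but weaker pocket binding explains its curve without them.

Binding can also change brightness, which weights polarisation towards the brighter state. A two-fold change would shift the apparent Kd about two-fold. That could swap close neighbours but is unlikely to explain a clear outlier, and you can check it from the intensities you already collect. At the other end of the ranking, 0.5 µM compound depletes free protein in the lowest wells, so Kd values well below 0.5 µM will look alike. This matters for compounds already near their plateau at the first point.

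The likeliest explanation is that this compound is simply your weakest ligand, with a provisional Kd of around 10 µM. Go ahead as planned and fit the curves with the quadratic binding equation. Then extend the outlier's titration to 64 and 128 µM, if the protein stays soluble, to establish its own plateau. Displacement with a known pocket ligand such as deltarasin would confirm the site, and any very tight binders can be separated by repeating at lower compound and protein concentrations.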